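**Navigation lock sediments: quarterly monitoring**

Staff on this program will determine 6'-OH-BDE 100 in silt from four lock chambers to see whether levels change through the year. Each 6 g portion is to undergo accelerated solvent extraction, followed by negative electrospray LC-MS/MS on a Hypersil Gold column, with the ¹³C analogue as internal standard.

1. Add label before extraction so it accompanies the analyte.
2. Locate two peaks from each injection's labeled trace. Native compound and label each give a second, slightly earlier peak, a finding based on one laboratory's bench practice.
3. Sum both areas per channel, because parent-only integration omits associated signal.
4. Divide the native sum by the labeled sum, treating calibrants identically for comparability.
5. Expect relative recovery of about half despite summing. Measure it in spiked blank silt and report it with each quarter's concentrations.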